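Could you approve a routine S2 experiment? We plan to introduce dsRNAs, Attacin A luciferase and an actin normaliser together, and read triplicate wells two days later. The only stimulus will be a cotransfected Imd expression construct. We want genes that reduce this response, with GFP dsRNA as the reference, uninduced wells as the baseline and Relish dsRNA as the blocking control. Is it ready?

Whenever one knockdown stands for a whole pathway, I ask what else it disables. Confusion requires a second pathway feeding the measured response through the same protein. That can happen with Spätzle-induced Drosomycin, which may need Relish alongside Dorsal and so look Imd-dependent. Labs differ on this, so check with upstream MyD88 and Imd knockdowns if you ever adopt that assay.

You have no Toll stimulus. Your induction above baseline comes from expressing Imd itself, so there is no rival input to misidentify. Go ahead as written, and expect Relish dsRNA to bring Attacin A towards the uninduced level.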